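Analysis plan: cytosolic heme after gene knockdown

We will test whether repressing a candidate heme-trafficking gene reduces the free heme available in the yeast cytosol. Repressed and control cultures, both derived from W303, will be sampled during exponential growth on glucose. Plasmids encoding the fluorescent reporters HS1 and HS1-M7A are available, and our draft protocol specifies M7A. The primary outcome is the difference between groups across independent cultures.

We will first establish the HAP1 genotype and let it guide the choice of reporter. If Hap1 is functional, as expected in W303, HS1 will replace M7A for the primary outcome. The convention favoring M7A arose in S288C strains, where defective Hap1 leaves more heme free. In healthy W303, M7A is often under 10% occupied, so real depletion could be recorded as no effect. HS1 should be roughly 70% occupied.

That expectation rests on limited data, and HS1's advantage is inferred from it, so we will read both reporters once in untreated cells. We will retain the one whose downward range most clearly exceeds replicate noise.

For each strain and reporter, heme-depleted cells will define R_empty, and permeabilized cells saturated with hemin will define R_full. Each eGFP/mKATE2 ratio R will be expressed as (R − R_empty)/(R_full − R_empty).

Low M7A occupancy alongside well-loaded HS1 will count as normal. Total heme will be a separate outcome. We will report differences in occupancy, because concentrations require assumptions about affinity and heme oxidation state.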